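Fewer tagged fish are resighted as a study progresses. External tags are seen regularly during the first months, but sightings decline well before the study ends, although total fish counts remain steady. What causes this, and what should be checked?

The likeliest cause is tag shedding, which leaves the fish present but no longer recognisable. External tags work loose through drag, snagging and growth, so losses often rise after a few good months. Look closely at apparently untagged fish for scars or stubs at the tagging site. If these turn up, improve the anchoring, for example by locking dart or T-bar anchors behind the fin supports and checking each with a gentle tug, or use a smaller tag.

Next comes fouling or fading, since algae can hide a tag within months. The usual sign is that tags become hard to read before sightings fall. Recapture a sample and compare the proportion tagged in the hand with that seen in surveys. A higher proportion in the hand means tags are being missed, which calls for closer inspection, photographs or replacement tags.

Turnover produces the same pattern, because steady totals can conceal tagged fish leaving or dying naturally while others arrive. Survey beyond the study boundary and check length distributions for recruits. If tagged fish appear elsewhere, widen the search area and use an open population model.

Tagging may also reduce survival. Handling deaths tend to occur early, so a later decline would point to chronic wounds or predation. Thin fish or ulcerated attachment sites are reasons to change the method before tagging more.

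The most useful single test is to give the next batch, ideally 50 or more fish, both the external tag and a lasting mark such as a PIT tag, then sample every month or two. Fish carrying only the lasting mark measure shedding directly, whereas a decline in both marks points to departure or death. Photographs of natural markings can do the same job in patterned species, and acoustic tracking can help separate departure from death.

For existing data, plot resightings by release batch, allowing for effort. Declines at a similar time since tagging implicate the tags, while declines on the same date suggest seasonal movement or survey changes.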